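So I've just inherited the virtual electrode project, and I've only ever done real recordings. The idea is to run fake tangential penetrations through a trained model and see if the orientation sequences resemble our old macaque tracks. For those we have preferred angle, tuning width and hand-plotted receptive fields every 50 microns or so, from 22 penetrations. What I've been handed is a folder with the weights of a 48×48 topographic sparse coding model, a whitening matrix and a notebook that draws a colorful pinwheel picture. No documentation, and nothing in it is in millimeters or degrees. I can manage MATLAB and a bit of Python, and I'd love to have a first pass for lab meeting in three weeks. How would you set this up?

Treat each unit as a recorded cell and reuse your macaque analysis, tracking receptive field position alongside orientation. The grid only represents cortex if it's smoothly retinotopic, and yours may not be, despite the pinwheels.

- In week one, recover pixel-space filters (usually weights times whitening matrix) and fit Gabors. Plot well-fitted units at their receptive field centers, colored by orientation, and compare with shuffled orientations. If the domains vanish, lead with that mismatch, however realistic the grid tracks look. Measure tuning with 16 orientations, 8 phases and several frequencies. Linear responses will do initially, though full sparse inference may sharpen tuning.
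- In week two, sample straight tracks at random positions and angles. Set one map period to roughly 0.7 mm (only nominal if retinotopy fails) and take the nearest unit every 50 microns, matching your track lengths and flagging repeated units.
- In week three, compare receptive field progression, orientation change against distance, reversals and tuning widths with 1,000 simulated sets of 22 tracks.

Calibration largely fixes average drift rate, so agreement there isn't evidence. Express receptive field shifts in field widths to avoid needing degrees.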